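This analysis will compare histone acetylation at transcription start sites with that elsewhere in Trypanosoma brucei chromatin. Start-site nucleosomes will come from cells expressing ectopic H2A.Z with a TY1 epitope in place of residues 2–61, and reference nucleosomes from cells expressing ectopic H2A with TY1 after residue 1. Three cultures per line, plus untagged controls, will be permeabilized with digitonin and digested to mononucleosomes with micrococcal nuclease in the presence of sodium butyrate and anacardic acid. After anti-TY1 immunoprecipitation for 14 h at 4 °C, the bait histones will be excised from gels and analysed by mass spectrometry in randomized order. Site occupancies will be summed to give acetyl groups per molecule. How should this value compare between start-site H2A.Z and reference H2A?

Start-site nucleosomes in T. brucei are heavily acetylated, so the question is whether those acetyl groups reach your final number. Tagging and overexpression could put some H2A.Z outside start sites, but most of it would have to be misplaced to erase a strong enrichment, and deposition depends largely on the histone fold and C-terminal region, which you retain. Deacetylation during the overnight incubation should also be modest in the cold with butyrate.

The larger loss happens in the construct. Trypanosome H2A.Z carries the bulk of its acetylation on its long, lysine-rich N-terminal extension, and replacing residues 2–61 removes that cluster of sites. The truncated protein may still pull down nucleosomes with highly acetylated H4 and H2B.V, but those partners stay behind in the gel when you excise the bait. What reaches the spectrometer is H2A.Z without its main acetyl acceptors.

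The reference suffers no equivalent loss. Inserting TY1 after residue 1 preserves every H2A lysine, including those in its C-terminal tail, which is unusually heavily acetylated in trypanosomes. Summing occupancies therefore counts all of H2A's sites against only the remnants of H2A.Z's.

I expect your H2A.Z bait to show few acetyl groups per molecule, probably fewer than reference H2A, even if it is positioned perfectly. That result would reflect the deletion and would not show that start sites are hypoacetylated. Remake the line with TY1 added to full-length H2A.Z, and confirm peptide coverage of its N-terminal tail and the H2A C-terminal tail. If you must use the present lines, verify start-site localization by ChIP and compare the co-purified H4, which has the same sequence in both pools and should show higher K10 acetylation at start sites.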